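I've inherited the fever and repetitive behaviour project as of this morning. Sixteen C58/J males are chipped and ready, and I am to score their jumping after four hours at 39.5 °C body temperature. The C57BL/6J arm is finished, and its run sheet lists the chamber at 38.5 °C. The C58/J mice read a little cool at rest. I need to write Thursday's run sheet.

I can't copy that number across, because it would push C58/J past 40 °C. Their cool baseline offers no protection. They need roughly five degrees less, so trimming one degree is inadequate too.

Thursday therefore becomes a three-mouse pilot at 33.5 °C, with scans five minutes apart. I'll go up half a degree only if they settle short of target, and down if the hottest nears 40 °C. Any mouse that is distressed or hits 40.5 °C comes out for cooling. The others wait until all three hold 39–40 °C for four hours.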